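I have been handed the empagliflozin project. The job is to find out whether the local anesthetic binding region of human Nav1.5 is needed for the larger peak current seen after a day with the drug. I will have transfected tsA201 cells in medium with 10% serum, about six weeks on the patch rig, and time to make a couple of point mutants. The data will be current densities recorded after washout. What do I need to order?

My first instinct is to make F1760A, the standard acute-block mutant, and stop there. That could leave me with no answer, because its response to empagliflozin is uncertain and possibly partial. Y1767A removes the response. With mexiletine the warning is sharper, since F1760A still gains current and Y1767A does not.

So I need wild type and Y1767A, with F1760A as my second mutant. I'll divide each transfection between vehicle and 10 µM total empagliflozin, wait 24 hours and wash out. I'll record whole current–voltage curves in 15 mM external sodium, holding at −146 mV after junction correction.

Wild type has to respond first. Otherwise I change the preparation or dose before interpreting any mutant. Then I test the construct-by-treatment interaction on current density, with cells nested in transfections.

A smaller response in Y1767A will let me say that the residue matters. I should check surface expression and gating for other explanations, though even normal results won't prove the drug binds there. I'll order primers for both mutants and make Y1767A first.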